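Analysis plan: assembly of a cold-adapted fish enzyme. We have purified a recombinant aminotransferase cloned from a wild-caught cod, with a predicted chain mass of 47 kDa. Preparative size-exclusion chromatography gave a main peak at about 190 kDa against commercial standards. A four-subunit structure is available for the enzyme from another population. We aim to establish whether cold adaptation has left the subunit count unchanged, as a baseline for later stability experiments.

Stoichiometry will be assigned from directly measured masses. The chromatographic estimate will remain provisional, because shape and dissociation during the run can place a larger assembly where a tetramer is expected.

We will first align our verified sequence with that of the structure and flag every cysteine difference, since one can redirect assembly. Reducing and nonreducing SDS-PAGE will test for linked chains. If any are found, all native measurements will be made with and without DTT.

Native mass spectra will be collected in ammonium acetate at 0.2, 2 and 20 µM subunits. Mass photometry will be performed near 100 nM in both that buffer and the assay buffer, and compared with the most dilute spectrum. Samples will be read immediately after dilution and an hour later. Each resolved mass will be divided by 47 kDa, and spectral abundances treated as relative.

Shifting proportions will be interpreted as equilibrium, and constant mixtures as possible trapping. We will report every species with its variant, concentration, buffer and redox state, giving these results priority over the deposited assembly.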